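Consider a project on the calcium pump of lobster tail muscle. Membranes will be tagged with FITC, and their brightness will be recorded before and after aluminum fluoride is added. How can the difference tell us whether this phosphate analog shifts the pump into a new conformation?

Brightness reflects both conformation and anything else affecting the dye. In FITC-labeled gastric pumps, millimolar aluminum with fluoride causes a large, seemingly nonconformational fall. The mixture might react with the dye, or it might perturb the surrounding protein and membrane. Lobster pumps could be susceptible too.

Denatured labeled membranes and free dye cannot cycle, so dimming in either at matched pH indicates interference. A conformational response should also match inhibition of p-nitrophenyl phosphate hydrolysis in dose and timing. Therefore, keep the lobster trace only if it passes both tests, and otherwise use structural methods.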